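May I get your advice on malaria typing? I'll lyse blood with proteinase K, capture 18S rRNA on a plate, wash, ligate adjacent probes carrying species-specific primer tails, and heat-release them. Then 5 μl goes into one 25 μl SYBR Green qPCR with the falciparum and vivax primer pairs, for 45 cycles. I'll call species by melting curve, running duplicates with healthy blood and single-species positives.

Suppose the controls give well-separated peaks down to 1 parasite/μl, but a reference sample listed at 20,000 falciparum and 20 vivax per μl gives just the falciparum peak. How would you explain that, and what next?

The single-species controls have the reaction to themselves, whereas vivax in the reference shares it with roughly a thousandfold excess of falciparum. At similar efficiencies, that is a ten-cycle head start. Falciparum reaches plateau while vivax product is still scarce, and the accumulated DNA ties up polymerase while shared reagents decline. Separate primers do not prevent this, so the remaining cycles cannot be relied on to close the gap. A melt peak generally needs at least a few percent of the total product, and vivax starts near 0.1%.

Competition during capture is also possible, although capture probes are normally in large excess. Degraded reference RNA is less likely still, since vivax would need to fall more than twentyfold to drop below the demonstrated detection level.

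The likeliest explanation is therefore a false negative for vivax caused by competition in the shared PCR. The 1 parasite/μl limit does not transfer to unequal mixtures. The next step is to amplify the same released material in separate wells, each with one primer pair, which should restore the vivax peak. Testing 20 vivax/μl against increasing falciparum in both formats will establish the masking ratio, and failure in separate wells would point back to capture or ligation. Routine typing should use separate reactions wherever mixed infections matter.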